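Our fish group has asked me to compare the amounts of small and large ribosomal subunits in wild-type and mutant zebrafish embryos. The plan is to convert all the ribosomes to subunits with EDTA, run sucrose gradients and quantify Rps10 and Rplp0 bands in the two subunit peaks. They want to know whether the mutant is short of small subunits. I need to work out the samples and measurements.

Those bands count subunits only if the proteins stay attached. In HeLa lysate with 30 mM EDTA, RPS10 is undetectable in the 40S peak and runs with smaller complexes, while RPLP0 partly leaves the 60S, at least on columns. Whether that happens in zebrafish is not established, so I must check our own material. If it does, a faint band could look like a subunit shortage when the subunits are all there.

For each genotype I will run lysate with and without EDTA, and confirm that treatment clears the polysome and 80S peaks. I will save every fraction, right to the top, for RNA and protein. Absorbance plus 18S and 28S rRNA will place the subunits in each run, as native positions may not carry over.

Then I will blot the complete gradients beside input, making sure that the rRNA is intact and the proteins full length. Switching to another 40S antibody would require the same test.

I will compare the genotypes using rRNA in the identified peaks, and use a protein band only if it follows its rRNA in both.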